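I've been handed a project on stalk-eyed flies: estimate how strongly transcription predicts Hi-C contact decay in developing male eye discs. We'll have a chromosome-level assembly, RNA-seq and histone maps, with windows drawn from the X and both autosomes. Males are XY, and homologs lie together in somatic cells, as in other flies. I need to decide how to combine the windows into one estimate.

Before pooling anything, I notice that some windows come from doubled structures and others from a solitary one. It would be easy to treat that as a twofold difference in counts. But being bound to a neighbour can restrict the shapes something takes, so the two classes could differ even with perfectly equal sampling.

My solitary windows are all on the X. In Drosophila simulations, taking away the homolog makes decay shallower without touching chromatin state, probably by freeing the fibre to bend. That's one model in another species, so I can only suspect it here. Still, active chromatin also decays slowly, and if my X windows are more active on average, a pooled fit could exaggerate the link with transcription.

I'll match cis coverage, balance by chromosome, and then handle pairing as a variable in its own right. The main estimate will come from autosomal windows, which are all paired. Before adding the X, I'll simulate it with and without homolog tethers, starting the untethered copies apart and rerunning the dynamics with the same state labels. I'll also compare inactive X windows with inactive autosomal ones over 50–375 kb. If those are shallower too, as lost pairing would predict, the X gets its own baseline.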